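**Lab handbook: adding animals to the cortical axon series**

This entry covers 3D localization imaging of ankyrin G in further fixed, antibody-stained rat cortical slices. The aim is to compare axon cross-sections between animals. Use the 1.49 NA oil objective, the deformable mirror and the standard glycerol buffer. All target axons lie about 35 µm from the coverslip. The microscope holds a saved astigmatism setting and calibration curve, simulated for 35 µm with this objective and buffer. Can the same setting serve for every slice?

1. **Load the saved setting and use it for every slice, together with adaptive correction.** It was simulated for the depth, objective and buffer of this series, so it already contains the extra astigmatism needed at 35 µm.

   Reusing a setting causes trouble when an amplitude chosen near the coverslip is carried tens of micrometres into glycerol-mounted brain with an oil objective. Spots then lose their ellipticity despite correction, z information fades, and focal planes cannot be stitched. That calls for a larger amplitude, chosen by simulating the point spread function so that the calibration curve stays constant with depth. For these axons, that work has been done.

2. **Mount the slice in the standard buffer and use the listed objective.** The amplitude belongs to this combination of optics and medium. A new animal prepared in the same way does not alter those inputs.

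3. **Find a target axon and note its depth.** This is the routine record that the field belongs to the 35 µm series. What matters is that the amplitude suits the depth, and a series at one depth needs only one amplitude.

4. **Run the adaptive correction as usual.** It improves detection and lateral resolution in tissue. The saved astigmatism does not do that job and cannot replace it.

5. **Add the saved astigmatism on top of the correction, unchanged.** Do not add a further allowance for depth. Doing so would count the increase twice and move the spots away from the curve used to interpret them.

6. **Acquire the data and convert the x–y width differences to z with the saved curve.** The curve and amplitude were prepared as a pair, so store both with each data set.

7. **Merge neighbouring planes and measure the cross-sections.** Follow the normal analysis, and keep the same setting for the next animal.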